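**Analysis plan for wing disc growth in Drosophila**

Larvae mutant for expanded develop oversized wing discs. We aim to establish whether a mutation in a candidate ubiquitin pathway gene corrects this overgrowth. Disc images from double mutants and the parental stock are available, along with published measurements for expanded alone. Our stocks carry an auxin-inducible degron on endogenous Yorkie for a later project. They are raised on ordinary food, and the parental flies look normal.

Attribution will depend chiefly on comparing mutants with tagged and untagged Yorkie. An idle degron can reduce a protein roughly tenfold, even in the absence of TIR1. A supply adequate for normal growth might be inadequate for overgrowth, so neither healthy parents nor uniform tagging establishes neutrality. The size of this reduction is known from a single yeast protein and must be measured for Yorkie.

1. We will list the tag as a mutation in every genotype. It deserves particular attention because Expanded restrains Yorkie.
2. We will quantify Yorkie in tagged and untagged discs across matched larval stages, without auxin. The antibody will recognize Yorkie itself, since a tag antibody cannot see the control.
3. We will score eight genotypes: wild type, expanded, the candidate mutant and the double, each tagged and untagged. Tagged expanded and the untagged double will be examined first. A larva will count as rescued if its disc area falls within a normal range fixed beforehand.
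4. For each background, we will calculate effect = rescued fraction of double mutants − rescued fraction of expanded mutants. Uncertainty will come from independent crosses. Published values will not serve as the baseline.
5. Rescue that survives removal of the tag will be credited to the candidate. Rescue in tagged expanded larvae will identify the tag as a suppressor. Rescue seen only with both changes will be reported as joint.
6. If the tag contributes, we will restore Yorkie to normal levels, which should bring overgrowth back, or lower untagged Yorkie independently, which should mimic the rescue.

A negative result in untagged flies will not exclude the candidate from the mechanism. Disrupting degradation can stabilize several substrates, one of which might sustain overgrowth separately. If such a route is identified, we will disable it and retest. If Yorkie abundance and mutant phenotypes are unaffected by tagging, we will analyze the cross conventionally.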